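An electron microscopist would naturally assume that a faint diffraction line from motor proteins means that few are bound to a microtubule. But the line arises only when motors also sit in regular positions, so a full coat of wobbling ones looks sparse. A signal needing two things can't tell you which is missing.

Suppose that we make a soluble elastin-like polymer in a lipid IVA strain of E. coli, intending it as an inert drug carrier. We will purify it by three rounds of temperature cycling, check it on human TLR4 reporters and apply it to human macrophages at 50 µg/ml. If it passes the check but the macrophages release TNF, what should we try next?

Start by separating what the check is for from what it requires.

| Part | Microscopy | Polymer |
|---|---|---|
| Property sought | Bound motors | Stimulating impurities |
| Further requirement | Regular order | Action on TLR4 |
| What escapes | Mobile motors | Ligands of other receptors |
| False reading | Little binding | Clean material |

Contamination would be underestimated, and we might redesign a harmless polymer. Affinity-purified protein from such strains can carry stimulants that TLR4 tests miss, probably lipoproteins. Whether they survive temperature cycling needs checking.

The next thing to try is polymyxin B resin, which strongly reduces that activity in affinity-purified protein even with no TLR4 signal to remove. Mix a trial portion at 1 mg/ml with 200 µl of washed resin per milligram for 8 hours at room temperature, provided that the polymer stays dissolved. Remeasure it, then titrate equal concentrations of treated and untreated material on THP-1 reporters with added TLR4, MD2 and CD14. Sensitivity to synthetic lipopeptide alone doesn't qualify a reporter for this job. If removable contaminants are responsible, the signal should fall. If some remains, repeat with fresh resin before altering the polymer.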